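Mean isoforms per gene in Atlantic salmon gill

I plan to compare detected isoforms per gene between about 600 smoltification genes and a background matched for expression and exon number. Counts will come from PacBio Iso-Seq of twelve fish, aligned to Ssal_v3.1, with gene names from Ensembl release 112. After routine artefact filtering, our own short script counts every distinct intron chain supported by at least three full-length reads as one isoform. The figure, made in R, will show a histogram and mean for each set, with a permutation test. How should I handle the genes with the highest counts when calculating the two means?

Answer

It depends on what puts those genes at the top. Deeply sequenced genes with many exons accumulate intron chains, especially with a fixed three-read threshold, but you have matched on both properties, so that is no reason to trim. Truncated cDNAs and template switching can also inflate counts, but both sets come from the same libraries and pass through the same artefact filter.

Skew is not a reason either. A few very complex genes will pull a mean upwards, but your permutation test reshuffles those same values, so their influence is built into the null distribution. The histograms will show readers the tail, and capping it could remove exactly the biology you are looking for.

What I would look at is what your script treats as one gene, since you mention gene names. Salmon retains many duplicates from the salmonid whole-genome duplication, and separate loci can share a symbol, while many others have no symbol at all. Intron chains from different loci always have different coordinates, so grouping by name would add their counts together. Two copies with five isoforms each would become one gene with ten, even with perfect read alignment. This need not cancel between your sets, because a curated smoltification list is likely to favour well-named, multicopy families such as the sodium pump subunits and claudins, while the background may contain more obscure genes. Blank names could even collapse into one enormous entry. I cannot see your script, so this is a possibility rather than a diagnosis, but the permutation test would not protect you from it.

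Make sure that counting and matching are keyed on the stable Ensembl gene ID, with names attached only as labels. Then keep every gene, including the highest, in both ordinary arithmetic means, without trimming or capping. Once each row represents a single locus, I am quite confident that this is the right summary for your question.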